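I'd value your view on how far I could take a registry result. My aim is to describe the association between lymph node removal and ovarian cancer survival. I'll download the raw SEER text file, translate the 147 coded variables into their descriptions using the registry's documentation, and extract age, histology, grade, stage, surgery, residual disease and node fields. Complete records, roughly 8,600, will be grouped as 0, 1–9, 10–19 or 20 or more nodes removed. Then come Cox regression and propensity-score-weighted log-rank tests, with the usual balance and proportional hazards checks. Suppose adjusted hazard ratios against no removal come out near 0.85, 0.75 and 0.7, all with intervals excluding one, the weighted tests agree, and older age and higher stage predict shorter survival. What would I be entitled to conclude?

Decoding errors would matter most if they affected the node groups unequally. For example, SEER node counts include special codes for unknown numbers, which would land in the highest group if read as counts. Translating from the documentation addresses exactly this, and the expected age and stage effects argue against scrambled fields. A quick tabulation of the node codes is sufficient, since a remaining error is unlikely to create an orderly gradient.

A more substantial difference is that stage is measured more thoroughly when more nodes are removed. A patient with occult nodal spread may be recorded as stage I without dissection and stage III with it. This can improve apparent survival within both stages without extending any life, so staging error does not cancel on adjustment. As a rough illustration, if 15% of undissected, apparently early cases had hidden spread that tripled their hazard, properly staged early cases would show an initial hazard ratio near 1/1.3, or 0.77. The effect should be much smaller where peritoneal disease already establishes advanced stage.

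Patients having extensive dissection also tend to be fitter and to be treated by specialists. Propensity weighting balances only recorded variables, so its agreement with Cox regression cannot exclude this. If frailty doubled mortality and affected 40% of undissected patients but 10% of the most extensively dissected, it alone would give a ratio of roughly 0.79. These two effects could plausibly explain much or all of the gradient, which limits causal interpretation but leaves the descriptive aim intact.

The result would support the stated conclusion: among these SEER patients with complete records, removal of more nodes is associated with longer survival, with hazards about 15%, 25% and 30% lower than with no removal after adjustment for recorded factors. It would not establish that removal prolongs life, that adjacent groups differ reliably, or that surgeons should aim for 20 nodes.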